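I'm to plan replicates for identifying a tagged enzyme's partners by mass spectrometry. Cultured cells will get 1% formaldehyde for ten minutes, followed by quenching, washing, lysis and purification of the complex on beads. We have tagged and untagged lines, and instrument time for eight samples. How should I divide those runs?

Associations will be inferred after chemical linking, which can manufacture them when particles are free to drift together. That is how 1% formaldehyde can aggregate purified proteins within ten minutes, and why solution work calls for BS³ or a tenfold lower dose. Replication would merely repeat such an error.

But where is my enzyme when it meets the reagent? It's still inside cells, and purification follows the quench and washes. This is the ordinary use of the recipe, which cells tolerate, probably because their crowded interiors restrain proteins. The limits for purified protein don't apply.

I'll keep 1% for ten minutes and grow four independent cultures of each line. I'll process them in tagged and untagged pairs, randomise the run order, and rank partners by enrichment across cultures.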